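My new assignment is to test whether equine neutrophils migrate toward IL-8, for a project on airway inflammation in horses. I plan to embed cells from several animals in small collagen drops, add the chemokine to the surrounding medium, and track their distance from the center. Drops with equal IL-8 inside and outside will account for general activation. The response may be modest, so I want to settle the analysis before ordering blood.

My instinct is to subtract the uniform drops, but human neutrophils in bovine collagen droplets drift slightly outward under that condition. I need to check for this in horse cells, where I can't assume it. The cause is unsettled, so subtraction might correct a bias or might erase weak chemotaxis.

From each horse I'll prepare four conditions, with IL-8 in the medium only, in both compartments, in the gel only, and in neither. I'll track them identically for 20 minutes immediately after adding medium and calculate speed and mean change in distance from the center per minute.

Uniform versus attractant-free drops will answer the speed question. I'll judge direction against the attractant-free and gel-only drops, since an outward bias cannot pull cells inward, and list the uniform drift separately. This is workable, without being demonstrably more accurate.

If the drift is consistently negligible beside the gradient response, I'll subtract as usual. Otherwise I'll report gradient minus attractant-free, possibly too high, and gradient minus uniform, possibly too low. Should they lead to different conclusions, I'll require consistent inward movement in gel-only drops before claiming chemotaxis.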